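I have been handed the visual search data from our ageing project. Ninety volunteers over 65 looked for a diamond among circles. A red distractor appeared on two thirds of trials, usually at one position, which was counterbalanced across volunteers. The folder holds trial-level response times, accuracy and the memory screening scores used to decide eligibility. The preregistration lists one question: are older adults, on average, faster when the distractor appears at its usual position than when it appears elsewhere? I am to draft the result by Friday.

Do I need more than a paired comparison? I would if I were relating each volunteer's location benefit to their memory score. People who are captured more strongly have more to suppress, so such a correlation can reflect distractibility, and a few extreme people can make the benefit look like a reliable trait. I would then adjust for capture using the distractor-absent trials and re-estimate reliability without bivariate outliers.

But the registered question concerns the average, and the memory scores only decided who took part. A mean benefit can be estimated well even when the ordering of individuals is unstable. The ordinary analysis is right, so this is my plan.

1. I will apply the registered exclusions and keep correct trials for the response time analysis.

2. For each volunteer, I will calculate mean response time with the distractor at the rare positions and subtract the mean with it at the frequent position. Positive values indicate a benefit.

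3. I will plot these differences to catch recording errors or a badly skewed distribution.

4. I will calculate their mean M, standard deviation SD and standard error SE = SD/√n. The paired test is t = M/SE, with n − 1 degrees of freedom.

5. I will report both condition means and the benefit in milliseconds. If all ninety volunteers remain, its 95% interval is M ± 1.99 × SE.

6. I will compare error rates in the same two conditions, to check that speed was not bought with mistakes.

If the interval lies above zero and accuracy shows no trade-off, Friday's draft can say that older adults, as a group, suffer less interference from a distractor at its usual position.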